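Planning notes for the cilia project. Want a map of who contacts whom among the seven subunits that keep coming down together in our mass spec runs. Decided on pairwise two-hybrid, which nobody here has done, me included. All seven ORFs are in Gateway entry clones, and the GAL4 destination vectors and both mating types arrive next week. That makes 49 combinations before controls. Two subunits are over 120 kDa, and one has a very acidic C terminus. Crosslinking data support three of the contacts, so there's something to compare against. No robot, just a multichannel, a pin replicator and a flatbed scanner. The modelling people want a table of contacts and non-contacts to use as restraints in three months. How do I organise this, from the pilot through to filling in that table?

I'd screen by mating in both orientations, after piloting the three crosslinked pairs.

1. Weeks 1–3: Clone everything, check expression, and test baits against empty prey on 0–50 mM 3-AT. If the acidic subunit autoactivates, trim its tail or use it only as prey.
2. Weeks 4–5: Run the pilot. Mate overnight on YPDA, select diploids on -Leu/-Trp, pin onto -Leu/-Trp/-His with 3-AT, and scan on days 3, 5 and 7. Real pairs sometimes activate reporters in only a minority of colonies, so if one fails or varies, patch 50–100 individually and compare the fraction growing with equal numbers of empty-vector controls.
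3. Weeks 6–8: Run all 49 plus empty-vector and positive controls in one 96-position array, three times from independent transformants.
4. Weeks 9–12: Retest, splitting the large subunits into domains. Score 100 colonies for sporadic positives and key negatives.

Your table should say contact, not detected or untestable. Only reproducible positives become restraints (confirm low fractions by pull-down), because two-hybrid misses too many real contacts to establish non-contacts.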